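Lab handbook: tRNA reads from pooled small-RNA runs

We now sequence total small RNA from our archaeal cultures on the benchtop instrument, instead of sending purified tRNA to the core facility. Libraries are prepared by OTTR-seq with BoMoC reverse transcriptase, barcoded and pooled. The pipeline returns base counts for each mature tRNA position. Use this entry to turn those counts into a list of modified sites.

1. Require misincorporation above 10% at reference G or C, and above 5% at A or U. Unmodified G and C often exceed 5%, so one shared cutoff overcalls them.
2. Also require Benjamini–Hochberg adjusted p < 0.05 against that base's 75th-percentile rate. This guards against sampling noise, although deeply covered background sites can still pass.
3. File weaker significant sites as moderate-confidence, because some are real.
4. Plot each base's rates after changing instruments or preparation. These cutoffs are empirical, so raise any that much of the background exceeds.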